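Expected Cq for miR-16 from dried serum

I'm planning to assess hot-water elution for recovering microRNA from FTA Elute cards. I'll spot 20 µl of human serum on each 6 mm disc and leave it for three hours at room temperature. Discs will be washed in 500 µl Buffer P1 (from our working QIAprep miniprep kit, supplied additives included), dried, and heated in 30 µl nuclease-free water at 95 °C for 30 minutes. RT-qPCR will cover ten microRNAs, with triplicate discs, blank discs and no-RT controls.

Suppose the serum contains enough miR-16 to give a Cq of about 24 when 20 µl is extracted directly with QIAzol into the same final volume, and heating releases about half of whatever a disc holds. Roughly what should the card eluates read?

Releasing half the microRNA would cost one cycle, giving a Cq of about 25, provided the RNA survived until elution. Could the wash expose it to ribonuclease? Here it would, because working Buffer P1 has the kit's RNase A added, normally at 100 µg/ml. Each disc would sit in roughly 50 µg of the enzyme.

In liquid serum, miR-16 is largely protected by Argonaute proteins, but the card's chaotropic salts denature proteins and should remove much of that protection. Those salts then dissolve into 500 µl of wash, becoming too dilute to inhibit the RNase reliably. The EDTA in P1 will not help, since RNase A needs no metal ions. Enzyme left in the paper will also survive drying, and it refolds readily after heating, so digestion can continue in the cooled eluate and during reverse transcription setup.

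Your blank discs and no-RT controls would look clean and would not reveal this loss. Use a nuclease-free wash, such as P1 that never received RNase A, and extract some washed and unwashed discs with QIAzol to check how much the wash itself removes. Only with the RNA intact and retained would 25 be a reasonable expectation.

As written, expect miR-16 to be undetected or to give late, erratic signals, roughly Cq 35 or beyond, which would tell you nothing about the efficiency of hot-water elution.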